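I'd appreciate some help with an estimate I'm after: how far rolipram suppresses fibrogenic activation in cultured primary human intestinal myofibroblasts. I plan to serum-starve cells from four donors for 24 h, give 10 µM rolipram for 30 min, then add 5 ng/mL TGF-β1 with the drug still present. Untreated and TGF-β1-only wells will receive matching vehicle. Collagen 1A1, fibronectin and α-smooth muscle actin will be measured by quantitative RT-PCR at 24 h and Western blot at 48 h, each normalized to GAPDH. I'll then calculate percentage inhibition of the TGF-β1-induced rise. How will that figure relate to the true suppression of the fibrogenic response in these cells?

It should be a fair estimate of how far 10 µM rolipram pretreatment suppresses these fibrogenic markers at those times. Vehicle is matched, each donor supplies its own baseline and stimulated reference, and 24 and 48 hours suit transcript and protein responses respectively.

TGF-β1 can shift GAPDH somewhat, but both stimulated groups share that exposure. Rolipram would have to move GAPDH substantially itself to create or hide a strong effect, and you would see that in the raw Ct values and bands at equal input.

Calculate 100 × (TGF-β1 alone − combination)/(TGF-β1 alone − untreated) using linear expression values for each donor. Report the mean and spread by marker, keeping RNA and protein separate.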